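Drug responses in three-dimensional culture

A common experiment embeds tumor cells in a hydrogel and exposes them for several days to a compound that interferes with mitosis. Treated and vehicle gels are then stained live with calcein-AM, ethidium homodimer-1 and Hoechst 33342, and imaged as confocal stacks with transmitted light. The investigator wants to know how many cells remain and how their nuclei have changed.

Define cells by their calcein-stained bodies, and treat the state of the nucleus as an outcome. Some treatments leave about half the cells without a Hoechst-visible nucleus, and ethidium may not flag them. Counting nuclei silently drops these cells, while fragments inflate the count.

Segment bodies without nuclear seeds or roundness filters. Add ethidium-positive dead cells, flag bodies seen only in transmitted light, and report inseparable colonies separately. Segment DNA independently, setting thresholds from background and vehicle cells at matching depths, with debris cutoffs that retain treated fragments. Assign each piece to its enclosing body, and classify every cell's nucleus as intact, fragmented or undetectable.

For each gel, report total cells, the fragmented fraction, and f = cells without detectable nuclei / all cells. Always show f beside nuclear size, which describes only the fraction 1 − f. Check against blinded manual body counts, expecting f near zero in vehicle gels.

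Evidence for the effect's size is limited, so pilot your own treatments. Before concluding that DNA is gone, confirm with another DNA dye after fixation.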